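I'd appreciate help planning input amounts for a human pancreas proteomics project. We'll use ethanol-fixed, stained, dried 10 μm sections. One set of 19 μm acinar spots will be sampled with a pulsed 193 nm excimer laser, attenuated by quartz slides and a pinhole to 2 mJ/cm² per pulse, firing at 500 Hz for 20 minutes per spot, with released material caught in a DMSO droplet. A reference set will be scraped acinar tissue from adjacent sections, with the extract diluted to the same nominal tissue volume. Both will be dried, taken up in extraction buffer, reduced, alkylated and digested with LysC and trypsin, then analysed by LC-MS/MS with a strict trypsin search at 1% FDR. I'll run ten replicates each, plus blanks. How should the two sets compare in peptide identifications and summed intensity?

We begin with a 19 µm spot, about 3 pL of tissue containing roughly 0.5 ng of protein. The scraped reference carries that into digestion largely intact, less some losses to surfaces.

Now we follow the laser sample. Ablation at 193 nm normally needs tens of mJ/cm² or more, enough for one pulse to eject a layer with many molecules still intact. At 2 mJ/cm² we are well below that, and heat escapes between pulses. The protein stays put and keeps absorbing.

Would backbone cleavage be extensive enough to matter? We fire 600,000 pulses, totalling 1,200 J/cm², or about 10²¹ photons/cm². The section contains roughly 10¹⁸ residues/cm², giving around a thousand photons per residue. One break per ten residues would ruin most tryptic peptides, and even a cleavage yield of 1% exceeds that about a hundredfold. Deeper protein is shielded only until the layer above erodes.

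The spot may therefore vanish convincingly, but mostly as gases and small, oxidised fragments. Some miss the droplet, and others leave during drying. What remains rarely has two tryptic ends and an unmodified mass, while crosslinked residue stays on the slide. A nonspecific search would recover little.

We should expect the laser set to sit at or near the blanks, with few identifications and summed peptide intensity probably orders of magnitude lower. The reference should yield hundreds to thousands of peptides on a sensitive instrument. Larger inputs will not fix this. We should remove attenuation, find a fluence above the ablation threshold that clears a spot in tens of pulses, and measure that recovery against the reference before choosing amounts.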